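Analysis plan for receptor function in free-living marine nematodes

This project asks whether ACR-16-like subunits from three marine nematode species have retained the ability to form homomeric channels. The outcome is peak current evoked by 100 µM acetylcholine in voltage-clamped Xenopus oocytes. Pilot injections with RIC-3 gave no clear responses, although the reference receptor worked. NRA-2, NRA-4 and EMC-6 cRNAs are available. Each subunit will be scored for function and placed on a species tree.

The primary comparisons will set receptor plus RIC-3 against that baseline with each helper added separately, using 12 to 15 oocytes per group recorded together on day three. A silent pooled condition will not count against a subunit or any helper, because combining effective helpers can abolish rescue. A combination will be adopted only if its current exceeds that of the best single addition. Pairs will be tested if all single additions fail. Support for this design comes chiefly from one parasite receptor, so every selected condition will require confirmation in an independent oocyte batch.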